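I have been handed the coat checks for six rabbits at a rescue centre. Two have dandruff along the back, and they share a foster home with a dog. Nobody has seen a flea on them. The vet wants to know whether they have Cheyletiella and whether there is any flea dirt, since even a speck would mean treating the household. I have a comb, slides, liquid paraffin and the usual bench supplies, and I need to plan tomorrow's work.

My first thought is to put everything in oil, since I need slides for the mites anyway. But if these rabbits carry flea dirt, there may be only a fragment or two, and I could easily scan past those among the scale. On wet paper, the blood in a fragment dissolves and spreads into a halo much larger than the speck. In dogs, the slide alone can miss roughly half of the positives that the two tests find together, mostly the light ones. Paper misses a few too, so I want both.

Oiled debris is no use for the paper test, which means that I must divide each sample while it is dry.

1. I will comb each rabbit gently all over above a clean surface, keeping out bloody crusts.
2. I will remove the fur and halve the debris, even if it looks clean.
3. I will scatter one half on white blotting paper, add three drops of water and let it dry for ten minutes.
4. While waiting, I will mount the other half in liquid paraffin and scan the entire coverslip in rows at ×40 total magnification, with moderate light and a lowered condenser. I am looking for dark red commas or round particles, as well as mites and eggs.
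5. I will tap the back of the paper to shed the debris and look for reddish halos.
6. One halo or one characteristic particle means that I write "present". Only two negatives earn "not detected".

If only the paper is positive, I must check for scratches, because the rabbit's own blood would stain it too. If a scaly rabbit shows no mites, I will collect more, having used only half the material.

I am borrowing this from limited experience in dogs, and the advantage may differ in rabbits. I will log the two readings separately to see how often they disagree.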